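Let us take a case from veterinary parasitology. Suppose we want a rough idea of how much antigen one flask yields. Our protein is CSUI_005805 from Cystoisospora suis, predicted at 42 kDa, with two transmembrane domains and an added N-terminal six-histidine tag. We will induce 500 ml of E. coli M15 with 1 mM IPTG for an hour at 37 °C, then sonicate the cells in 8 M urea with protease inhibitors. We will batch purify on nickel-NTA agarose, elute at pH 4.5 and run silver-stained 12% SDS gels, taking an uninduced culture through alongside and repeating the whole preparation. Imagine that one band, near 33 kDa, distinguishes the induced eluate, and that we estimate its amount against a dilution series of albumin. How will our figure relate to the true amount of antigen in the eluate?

The first thing to settle is whether a 33 kDa band can be your 42 kDa antigen. Proteins with transmembrane segments often bind SDS unusually or remain partly compact, and running about a fifth below the predicted size is plausible. A band that depends on induction, binds nickel in 8 M urea and recurs in a second preparation is very probably your product. It could be a truncated form retaining the N-terminal tag, which mass spectrometry could investigate, but you would still be measuring antigen-derived protein. Because you compare stain intensity with known masses of albumin, the apparent molecular weight does not enter the calculation.

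The larger uncertainty is that silver does not stain all proteins equally. Its response depends on composition and development time, and it saturates over a narrow range. The mismatch with albumin could plausibly be twofold or threefold, as a rough estimate, and its direction cannot be predicted from what you have described. That would spoil a precise assay, but it would need to approach tenfold to defeat a rough estimate of yield. Run several eluate dilutions on the same gel as the standards and compare only unsaturated bands.

Hydrophobic protein can also aggregate and remain at the top of the gel, making the band an underestimate. Most of it would have to do so to change the picture, and that is unlikely with urea and SDS present and only one band distinguishing the induced lane. Warm the samples gently instead of boiling them. Anything left in the cell debris or on the resin lowers your recovery but does not bias your measurement of the eluate.

Your figure should therefore be of the right order of magnitude, probably within a few-fold of the true amount, with no dependable bias upward or downward. Scale it to the total eluate volume and report it as an approximate, albumin-equivalent yield per 500 ml culture.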